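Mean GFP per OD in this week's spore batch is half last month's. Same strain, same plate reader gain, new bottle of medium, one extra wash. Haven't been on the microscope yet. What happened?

My best bet is that the new medium changed sporulation, leaving more cells and debris that add OD without much GFP. The extra wash is next, because it could have removed free GFP, fluorescent medium or loosely attached fusion. A bulk reading can't separate these, so look under the microscope before remaking anything.

Image both batches in phase and GFP at identical settings, with untagged spores if available, and score about 200 of each. If the spores are equally bright but the new batch has more rods or debris, clean it up with cold water washes or a density gradient. If both are clean and equally bright, last month's reading probably included background, which its supernatant may still show. Uniformly dimmer spores suggest lower expression or stripping, while more completely dark spores could mean plasmid loss, if yours is plasmid-borne. Plasmid fusions can also leave spores dark with the marker retained, so plate with and without antibiotic. If the marker is being lost, restreak from the freezer under selection.

To test the wash, give an aliquot of the old batch one more and read the pellet and supernatant. Reread both batches on one plate, in the same buffer at matched OD, since GFP dims at acidic pH and the reader may have drifted.

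If the wash is harmless, sporulate in old and new medium side by side, checking pH and the manganese and calcium supplements. Normalizing to counted spores will make future batches easier to compare.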